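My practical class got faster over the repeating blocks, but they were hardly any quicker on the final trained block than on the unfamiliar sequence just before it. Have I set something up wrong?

Probably not. People can take two or three cycles to readjust when the trained sequence returns, and the last block also catches a class at its most tired. Plot that block cycle by cycle, and if it starts slow and then recovers, score it without its first three cycles. For the main result, compare the unfamiliar block with the trained block before it, using each student's median correct reaction time. A slowing of a few tens of milliseconds means the demonstration worked.

If that difference is small too, check these in order:

- Students may be adapting to the unfamiliar sequence, which can begin within two or three cycles. Plot it cycle by cycle, and if it starts slow and then speeds up, compare just its first two cycles with the last two trained ones before it.
- The speed-up may be mostly general practice with the keys. If even the first unfamiliar cycle shows no slowing, train for longer, around 50 to 60 cycles of a twelve-item sequence.
- The sequences may be too alike, or the wrong one may have loaded. Read the targets in one student's log, and choose sequences that use each position equally often but share few runs of three.

Look at errors as well, since students sometimes keep their pace on the new sequence by making more mistakes.

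Next time, I'd shorten the unfamiliar stretch to two or three cycles and put it unannounced in the middle of a late trained block. If the effect is still weak, use random targets for that stretch, which usually gives a clearer, though less well controlled, demonstration.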